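When a sphere is pulled away from an echolocating animal on a thin, slack line, its accelerometer can register motion about 100 ms before the echo range reverses. Harbour porpoises slow their clicking about that long after the reversal, so timing from accelerometer onset instead can double the measured latency. Evidence for this lead is thin, and its size shouldn't be assumed for other rigs.

The sensor may be registering line tightening and rotation that barely alter the echo. Alternatively, the sphere may already be moving detectably while gathering speed. On any rig, a target must accelerate before it outruns its pursuer. Accelerometer onset can therefore precede the animal's first cue and overstate latency, while the reversal can follow that cue and understate it.

A taut line or asymmetric target might change the gap or what the animal detects. By default, report latency from onset, first echo change and reversal. This is a workable recipe for porpoises:

1. Synchronise the accelerometer with the animal's sound tag. Bandpass the audio at 100–250 kHz, take the Hilbert envelope, and stack click-aligned segments into an echogram.

2. Keep trials in which the target exceeds the approach speed, about 1 m/s, giving a V-shaped trace. Mark accelerometer onset, the first departure of echo range or level from its trend, and the reversal at the V's apex.

3. Taking the apex as time zero, score the proportion of inter-click interval changes that are positive in 50 ms bins within 500 ms of it. Estimate chance from 1,000 random trial pairings, applying one trial's delay between buzz start and time zero to the other's buzz.

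4. Take as the response the first bin in which more than 95% of observed proportions exceed the randomised ones, and report its delay from each landmark.

For live prey, time from the first abrupt slope change in the echo trace, rejecting gradual or unclear ones.

If your conclusion hangs on a single latency, first compare the landmarks over 10–20 pulls. Where the lead is large, add a few trials that only take up the slack. If these draw more responses than no-pull trials, remove that cue or report latency as a range.

Accelerometer onset is right for asking when force reached the target. It is also fine when the gap is well below your required precision, or for latency differences across conditions with matching gaps between all three landmarks. Otherwise, provided the animal ignores slack take-up, let the echo decide. If it stays on trend until just before the apex, use the apex and report the lead. If it departs well before, time from that departure.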